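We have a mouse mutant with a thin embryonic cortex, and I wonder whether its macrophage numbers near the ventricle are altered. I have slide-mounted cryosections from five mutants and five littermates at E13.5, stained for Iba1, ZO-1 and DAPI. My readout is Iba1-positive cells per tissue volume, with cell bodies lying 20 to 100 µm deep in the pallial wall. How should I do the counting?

Counting on cryosections is the standard choice, and its weakness is that macrophages perched on the ventricular surface come loose during processing. Measuring that population calls for thick vibratome slices, each covered again with agarose before staining. Your cells, however, lie at least 20 µm inside the wall, where surrounding tissue holds them. The slides you have are suitable.

Code the slides to hide genotype, and choose regularly spaced sections at matched rostrocaudal levels. Acquire confocal stacks with the same settings throughout. Using ZO-1 as the zero line, outline your 20 to 100 µm band, checking that it fits within the thinner mutant wall. Count Iba1-positive cell bodies containing a nucleus, with one consistent rule for those cut by a boundary. Exclude anything in the lumen or lying on top of the section.

Divide each embryo's total by its sampled volume, which is outlined area multiplied by imaged thickness. Compare genotypes with one value per embryo, and report the result as density within the wall.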